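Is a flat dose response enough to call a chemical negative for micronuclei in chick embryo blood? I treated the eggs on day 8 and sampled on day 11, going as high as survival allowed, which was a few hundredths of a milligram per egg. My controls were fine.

Not yet. When toxicity caps dosing below about 1 mg/egg, embryos may die at doses too small to induce micronuclei. Retest with one application on day 9, still sampling on day 11. Crucially, establish the top dose afresh, exploring beyond ten times the old limit if solubility allows and requiring at least 40% viability. Older embryos may tolerate two- to tenfold more, which can expose a missed genotoxin. Dosing on three successive days offers no established advantage. Evidence for the later application is limited, so check the gain in your own survival data.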